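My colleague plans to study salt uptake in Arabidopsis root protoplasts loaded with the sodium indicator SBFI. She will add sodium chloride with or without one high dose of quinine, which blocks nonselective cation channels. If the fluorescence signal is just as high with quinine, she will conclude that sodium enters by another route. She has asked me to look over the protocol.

That conclusion assumes quinine adds no signal itself, which needs testing in protoplasts. In human HGT-1 cells, another blocker, TPPO at 500 μM, raises SBFI readings without any stimulus and fails to reduce a caffeine response that depends on its target, TRPM5.

She should run solvent, salt, quinine, and quinine with salt together, adding two lower doses and dye-free quinine samples. A dose expected to block that leaves baseline and background steady can supply supporting evidence. Without one, she should switch to measuring sodium uptake with a radiotracer.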